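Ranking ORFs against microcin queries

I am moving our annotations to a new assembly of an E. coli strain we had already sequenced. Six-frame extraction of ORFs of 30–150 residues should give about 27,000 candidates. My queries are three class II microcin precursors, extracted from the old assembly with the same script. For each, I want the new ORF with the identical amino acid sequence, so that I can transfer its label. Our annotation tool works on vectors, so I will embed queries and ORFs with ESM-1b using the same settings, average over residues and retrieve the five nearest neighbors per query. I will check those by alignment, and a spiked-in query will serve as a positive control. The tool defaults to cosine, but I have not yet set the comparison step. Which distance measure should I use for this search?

Your targets have exactly the same amino acid sequences as your queries, which makes the choice of distance almost irrelevant. With the same model and settings in inference mode, identical sequences produce the same residue vectors and therefore the same average, apart from tiny rounding differences. The correct ORF will sit at essentially zero distance under cosine, Euclidean or Manhattan, and nothing can be meaningfully closer.

The usual worries about these measures concern how they rank sequences that differ. Averaging over residues discards positional detail, and short, glycine-rich or hydrophobic peptides may land near one another because of composition alone. Cosine also ignores vector length. Those things could matter if you were hunting for distant microcins, but here they should only shuffle the neighbors behind the exact match. An unrelated ORF pointing in precisely the same direction is not a realistic concern among 27,000 candidates, and your alignment would expose it anyway.

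A true match could be hidden if the two inputs were prepared differently, for example with different start codon rules or with the leader removed from only one. Using the same extraction script on both assemblies takes care of that. Your sequences are also far below the length limit of ESM-1b, so truncation does not arise, and the spiked query will check that retrieval works. Duplicate copies of a gene would simply tie at the top, where five neighbors should leave enough room to see them.

The search will still return five neighbors if the exact sequence is absent, as could happen if the new assembly corrects a base or breaks a contig within the gene. Your alignment step covers this too, since you are looking for complete identity over the full length of both sequences. If a query has no such hit while its spike is recovered, I would expect a difference between the assemblies, and changing the distance would not fix it. Plain string matching would give the same answer, but since your tool wants vectors, there is no harm in using them.

Keep the cosine default and go ahead. I am very confident that it will put an identical ORF at the top whenever one is present.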